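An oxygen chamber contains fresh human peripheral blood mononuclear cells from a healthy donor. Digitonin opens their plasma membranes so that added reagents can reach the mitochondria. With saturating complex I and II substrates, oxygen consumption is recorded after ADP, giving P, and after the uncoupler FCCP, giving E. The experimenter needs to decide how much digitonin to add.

In these cells, true P and E are approximately equal. ADP reaches only opened cells, whereas FCCP enters all, so underdosing gives E/P > 1. Overdosing depresses E first, giving E/P < 1, although electron transfer capacity cannot truly be below respiration it just supported. Further excess lowers both, so the ratio alone is insufficient.

It follows that one should run the whole assay at separate doses and select E/P nearest 1 with both rates high. Maximizing respiration on succinate and ADP never tests E, and that biphasic response peaks at an excessive dose.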